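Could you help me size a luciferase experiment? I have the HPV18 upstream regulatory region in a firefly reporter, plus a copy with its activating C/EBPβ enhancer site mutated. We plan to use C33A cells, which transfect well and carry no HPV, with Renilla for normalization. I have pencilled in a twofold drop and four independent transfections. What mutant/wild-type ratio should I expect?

Expect a ratio near 1 in C33A, even if the mutation cuts activity about fourfold in HeLa. C33A has little BRM or BRG1, the SWI/SNF ATPases that help C/EBPβ activate transcription, although this explanation is untested. More transfections cannot reveal an absent effect.

Before fixing numbers, pilot both plasmids in C33A and HeLa, adding primary keratinocytes if available. Include a known activating-site mutant as your positive control, because stimulation by overexpressed C/EBPβ may be indirect. Evidence is limited and labs disagree, so size the experiment from your own pilot, in cells where that control loses activity.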